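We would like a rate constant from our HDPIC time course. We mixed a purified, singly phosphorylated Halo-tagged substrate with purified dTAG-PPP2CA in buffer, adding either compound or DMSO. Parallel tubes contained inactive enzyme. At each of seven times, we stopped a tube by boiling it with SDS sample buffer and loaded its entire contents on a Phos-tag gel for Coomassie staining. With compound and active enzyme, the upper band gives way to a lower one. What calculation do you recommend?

Use the standard analysis of conversion between two bands.

In living cells, a disappearing band needs more care, because chloroalkane HaloTag-dTAG bridges can lower the amount of a target without detectably removing its phosphates. TFEB-Halo behaves that way, whereas PPP2CA readily dephosphorylates TFEB through a non-covalent bromoTAG-dTAG bridge, which is why tag systems are validated target by target. Your tubes, however, hold purified proteins with no cellular machinery to turn them over, and everything in each tube goes onto the gel. The lower band can be read as product, and there is no reason to rebuild the constructs.

1. Scan the gels without saturating the bands. Measure the upper band, U, and the lower band, L, subtracting nearby background from each.

2. Calculate the fraction still phosphorylated in each lane as F = U/(U + L). With one site, these two bands account for the substrate's phosphorylation states.

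3. Plot F against time for the compound, DMSO and inactive-enzyme reactions. The inactive enzyme supplies your baseline for no catalysis.

4. Fit each active-enzyme series to F(t) = P + (F0 − P) × exp(−kt), where F0 is the starting fraction, P is the plateau and k is the observed rate constant. The half-time is 0.693/k.

5. Check that the points scatter evenly around the curve. If most conversion precedes your first sample, add earlier times. If the DMSO reaction barely moves, run it longer or report only its initial slope.

6. Repeat with independently assembled reactions and report the mean and spread. Where both constants are well defined, divide k with compound by k with DMSO to express the acceleration.

State the temperature, any preincubation, and the concentrations of enzyme, substrate and compound. Call k an observed constant, since it can reflect Halo labelling and complex assembly as well as catalysis.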